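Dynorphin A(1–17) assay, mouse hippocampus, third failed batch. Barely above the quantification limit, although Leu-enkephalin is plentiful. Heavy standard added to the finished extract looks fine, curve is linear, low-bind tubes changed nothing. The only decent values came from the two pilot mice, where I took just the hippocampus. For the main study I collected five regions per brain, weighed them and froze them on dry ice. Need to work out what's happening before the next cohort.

The dynorphin is most likely being degraded during dissection and weighing. Five regions take much longer than one, and dynorphin A can be cleaved within minutes. Plentiful Leu-enkephalin fits, since it is one of the products, although it also comes from proenkephalin. Your standard goes in too late to reveal this loss.

Take the hippocampus first on an ice-cold plate, freeze it immediately in a preweighed tube and weigh it frozen. Aim for two to three minutes from decapitation. Heat stabilisation or focused microwave fixation is better still, if available, because heat inactivates the peptidases while freezing only pauses them. With a stabiliser, heat the whole fresh brain at 95 °C, starting within a minute of decapitation, then dissect and freeze your five regions.

The other candidate is loss during extraction, through thawing or poor recovery. Add about ten volumes of 1 M acetic acid at 95 °C directly to the frozen tissue, heat for ten minutes, then homogenise. Put the heavy standard in with the acid.

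Before the cohort, use three or four spare mice. Freeze one hippocampus immediately and put the other through the five-region routine, then extract them together. Higher dynorphin on the fast side confirms the delay. If the early spike is weak on both sides compared with a finished-extract spike, check the cleanup and drying steps. If both sides look good, suspect storage or thawing of the study samples.

I wouldn't trust the existing batches for Leu-enkephalin either, as breakdown may have altered it.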